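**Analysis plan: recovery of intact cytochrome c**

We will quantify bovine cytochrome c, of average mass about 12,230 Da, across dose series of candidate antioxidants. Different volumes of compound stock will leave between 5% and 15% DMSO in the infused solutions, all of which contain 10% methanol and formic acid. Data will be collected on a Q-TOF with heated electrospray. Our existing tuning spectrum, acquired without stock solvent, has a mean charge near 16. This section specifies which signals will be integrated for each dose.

Moderate DMSO can move a protein's envelope toward lower charge in heated electrospray, even when acid has already unfolded it. The loss can reach two or three charges near 15%, and the solvent's low volatility does not ensure the opposite. Since DMSO rises with dose in our design, windows fixed around 16+ could create an apparent dose-dependent loss of protein. We will therefore select states at each actual DMSO level.

**Provisional centre.** For wells with 10–15% DMSO, we will scale the tuning mean by 0.85–0.9, giving about 13.6–14.4.

**Matched controls.** We will acquire complete envelopes of compound-free protein in each sample solvent under the final source conditions. Published experience is mixed and the scaling factor has a narrow basis, so these measurements will override the estimate.

**Concentration scan.** A steady protein stream will join DMSO and diluent streams whose ratio changes over about forty one-second steps at fixed total flow. We will correct the assigned concentrations for dilution and transit delay. Lines will be flushed between runs to remove retained DMSO.

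**Selection.** At each level, we will report mean charge as Σ(zI)/ΣI, with I the intensity of state z. We will integrate the three consecutive states with the highest combined intensity, which may not be centred on the mean. Each sample will be expressed relative to the control with the same DMSO content.

**Conversion.** Window centres will follow m/z = M/z + 1.007. The heme is covalently attached and remains in M. Provisionally, 13+, 14+ and 15+ lie at 941.8, 874.6 and 816.3.

**Acceptance.** Each set must contain the tallest peak, and a one-charge shift in either direction must not improve its sum. A closing DMSO-free control will test for carryover. Any move to native buffer, unheated nanospray, a much larger protein or more than 15% DMSO will require new measurements.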